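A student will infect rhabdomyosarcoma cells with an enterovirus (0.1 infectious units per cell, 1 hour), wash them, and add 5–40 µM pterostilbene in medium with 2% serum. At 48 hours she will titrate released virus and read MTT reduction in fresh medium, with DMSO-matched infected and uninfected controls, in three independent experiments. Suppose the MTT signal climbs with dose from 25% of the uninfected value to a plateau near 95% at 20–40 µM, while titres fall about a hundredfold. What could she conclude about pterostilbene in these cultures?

The MTT assay was developed on cultured mammalian cells, and it relies on formazan production tracking the number of living cells, with nothing else reducing the dye. Rhabdomyosarcoma cells suit it well: they are adherent and metabolically active, and enterovirus infection destroys them. A phenolic compound could reduce MTT directly or alter reduction per cell, but reading in fresh medium removes most of the pterostilbene. Any residue would have to supply about 70% of the uninfected signal and happen to level off just below the healthy value, which is implausible. It would also leave the fall in titre unexplained.

The more serious possibility is that pterostilbene kills cells or slows their growth, leaving fewer to make virus. This is reasonable to consider at tens of micromolar in low serum. However, a hundredfold drop through cell loss alone would require most of the culture to disappear, whereas the signal rises with dose to 95% of the uninfected DMSO control. Toxicity would pull that signal down. Mild growth slowing or metabolic change remains possible, and uninfected wells given compound would quantify it for a selectivity index, but it is far too small to account for these results.

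The two readouts also support each other. Merely keeping infected cells alive while they continued releasing virus would not lower the titre, and compound carried into the titration is diluted far below its active range at the endpoint.

She can conclude that pterostilbene, added after adsorption, dose-dependently protects these cultures from virus-induced loss of viability and cuts released infectious virus by about 99%, with nearly complete protection and no gross toxicity evident at 20–40 µM. This is antiviral activity in these cells. Because 48 hours at 0.1 infectious units per cell spans several rounds of infection, the result does not identify the step inhibited, or whether the target is viral or cellular.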